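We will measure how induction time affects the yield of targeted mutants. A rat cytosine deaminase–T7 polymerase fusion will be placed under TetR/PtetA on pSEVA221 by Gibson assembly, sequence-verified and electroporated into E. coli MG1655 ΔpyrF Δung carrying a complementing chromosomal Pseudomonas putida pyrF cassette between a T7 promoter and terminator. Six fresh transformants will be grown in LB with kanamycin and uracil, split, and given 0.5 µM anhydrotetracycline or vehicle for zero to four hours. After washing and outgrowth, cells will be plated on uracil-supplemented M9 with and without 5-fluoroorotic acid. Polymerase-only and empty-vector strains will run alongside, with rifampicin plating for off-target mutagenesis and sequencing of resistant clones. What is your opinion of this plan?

The first opportunity for mutation comes well before you add inducer. Any leak from PtetA can produce deaminase while the transformants form colonies, and without Ung, the resulting uracils readily become permanent mutations. Some cultures could therefore start with many pyrF mutants. However, fresh transformants limit that history, and splitting each culture into induced and vehicle arms with a zero-hour sample reveals what it inherited.

During induction, a cell that loses pyrF function needs an external pyrimidine source. You supply uracil in both the broth and the plates, so there is little reason for it to drop out. It also still contains working enzyme, and possibly unmutated chromosome copies, so immediate exposure to 5-fluoroorotic acid could kill it. Your outgrowth allows segregation and enzyme dilution before selection.

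Washing does not remove fusion protein already made, so editing probably continues into that outgrowth. This would matter if you wanted an absolute mutation rate per hour. You are asking how many mutants a given induction period ultimately yields, and those late edits are a legitimate part of that yield.

Resistance could also arise without targeted deamination. If pyrF expression depended on T7 polymerase, withdrawing inducer might make unmutated cells resistant, but the cassette is described as complementing, and the empty-vector strain would expose that problem immediately. The polymerase-only strain covers the effects of heavy transcription, nonselective plates account for differences in viable count, and rifampicin plating and sequencing help distinguish targeted editing from general mutagenesis.

I would go ahead as planned. I am fairly confident that the main risks are either prevented or made visible by your controls, and that the experiment will show how recoverable mutant yield depends on induction time.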